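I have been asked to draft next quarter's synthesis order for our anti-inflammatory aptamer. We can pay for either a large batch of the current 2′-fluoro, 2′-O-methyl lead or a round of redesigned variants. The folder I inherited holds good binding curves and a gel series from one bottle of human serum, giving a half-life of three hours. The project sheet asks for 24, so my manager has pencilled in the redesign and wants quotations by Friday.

Before pricing anything, I need to run our lead beside a clinically validated aptamer in several separate sera. Nuclease activity varies enough to shift a half-life over tenfold, and a harsh bottle could fail even an approved drug's oligonucleotide. Three hours cannot yet tell me what to buy.

My first order is therefore small: three independent human sera, none heat-inactivated, and pegaptanib's oligonucleotide, matched to our lead for PEG and end capping. I'll hold concentrations and serum fractions equal at 37 °C, taking a zero and then samples from five minutes through one day. Fitting the full-length bands to exp(−kt) gives me each half-life as 0.693/k.

The deciding number is our half-life divided by the benchmark's, wherever the benchmark disappears fastest. If that is at least 1, and our lead lasts long enough in the milder sera and still binds, I'll recommend the large batch. If it is repeatedly lower, we buy variants. That threshold is only a rule of thumb, so I'll budget for repeats.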